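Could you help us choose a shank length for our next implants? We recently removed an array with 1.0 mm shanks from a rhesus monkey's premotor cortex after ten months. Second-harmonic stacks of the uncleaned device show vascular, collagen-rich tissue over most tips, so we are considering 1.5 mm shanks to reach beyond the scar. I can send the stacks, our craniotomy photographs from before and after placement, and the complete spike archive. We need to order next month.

Images like yours can result from scar growing around tips, from tips never piercing the pia, or from pia slipping over them during extraction. All three show collagen, but the last gives no reason for longer shanks, which could overshoot your target layer.

First, I will locate the grid on your pre-placement photograph and superimpose a mirrored tracing of the vessels seen from the tip side. Corresponding branches would identify original pia. Experience with this comparison is slight, so I will also confirm that misaligning it spoils the fit.

Second, I will review the channels beneath any match. Large spikes through the final sessions would support displacement at extraction and favour keeping 1.0 mm. Spikes that faded could reflect lifting by meningeal growth, while consistently poor signals would be inconclusive.

Third, I will inspect side views, with nuclear staining if you fixed promptly, for cellular, vessel-poor collagen descending from the base. That would suggest coexisting scar.

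We will classify sites as pial, probably fibrotic or unresolved, discount the pia, and see whether the unresolved sites affect your choice before you order.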